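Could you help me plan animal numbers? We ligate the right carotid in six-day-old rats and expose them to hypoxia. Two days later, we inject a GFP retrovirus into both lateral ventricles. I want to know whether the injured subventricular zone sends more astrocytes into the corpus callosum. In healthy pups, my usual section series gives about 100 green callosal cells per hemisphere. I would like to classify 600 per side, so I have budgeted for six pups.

Six pups will probably leave you short on the injured side. Your virus labels accessible cells that are dividing around the time of injection. Most are progenitors, which hypoxia-ischemia kills acutely. Stem cells survive and expand, but they are probably too rare to fill the gap by day two.

1. Harvest a pilot 48 hours after injection, while most labeled cells are still in the subventricular zone. With matched sampling, calculate R = injured GFP count / contralateral GFP count.

2. Budget about 1/R times as much injured tissue. If R were 0.5, you would need the equivalent of twelve section series instead of six. Extra sections can supply cells, but the pup remains your replicate.

3. Add hypoxia-only shams to check that the left hemisphere is a fair baseline.

4. Allow about three weeks for maturation, then measure R in the callosum. A low early ratio suggests fewer founders or very early death. A further fall, judged across all labeled regions, suggests poorer survival or expansion. Counting dividing cells in littermates on injection day and staining for apoptosis afterward will help separate these causes.

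5. Classify cells with GFAP and GST-pi. Keep faint and double-negative cells apart, since they may be immature.

6. Report counts alongside percentages. The ratio of labeled astrocyte numbers is R × (injured astrocyte fraction / contralateral astrocyte fraction), using the endpoint callosal R. This step decides your answer, because a doubled share of half as many cells is no gain at all.

7. Before claiming a fate switch, consider whether the injury selectively removed oligodendrocyte founders or their progeny.

The evidence for this shortfall comes from small groups, one injury model and one injection time, so let your own pilot set the final animal number.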